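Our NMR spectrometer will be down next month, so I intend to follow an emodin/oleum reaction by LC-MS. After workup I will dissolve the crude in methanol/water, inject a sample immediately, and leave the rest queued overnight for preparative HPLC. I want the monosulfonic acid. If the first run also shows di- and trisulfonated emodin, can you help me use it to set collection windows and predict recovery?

First find out whether that chromatogram stays true. In acetonitrile/hexane at room temperature, worked-up emodin/oleum crude loses its extra sulfonic acid groups within about three hours, leaving one monosulfonic acid. That isn't established for methanol/water, but similar behavior would make your prediction too low.

Add an internal standard to a sample and inject it immediately, after three hours and next morning. If the product grows against the standard, purify once it levels off. If peaks vanish without that gain, look for precipitation or decomposition. If nothing moves, set your windows from the first run.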